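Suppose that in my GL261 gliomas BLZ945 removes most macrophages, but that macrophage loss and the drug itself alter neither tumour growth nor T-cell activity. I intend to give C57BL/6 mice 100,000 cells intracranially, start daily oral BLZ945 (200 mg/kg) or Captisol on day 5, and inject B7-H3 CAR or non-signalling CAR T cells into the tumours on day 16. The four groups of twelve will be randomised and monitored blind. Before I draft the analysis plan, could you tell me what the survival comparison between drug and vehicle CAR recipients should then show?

The detail that stands out is the eleven days of BLZ945 before the T cells arrive. Ordinarily, that head start could leave the two CAR groups with different tumour burdens on day 16, which would complicate the survival comparison. Here you have stipulated that neither the drug nor macrophage loss affects growth, so the randomised groups should reach injection with comparable tumours. Their CAR T cells should then work equally well, since T-cell activity is also unchanged.

You should therefore expect overlapping survival curves for drug and vehicle CAR recipients, with similar medians and a hazard ratio near 1, apart from sampling variation. If the B7-H3 CAR is effective, both groups should outlive their non-signalling controls by about the same margin, giving no drug-by-CAR interaction. Macrophage staining would differ markedly while survival would not.

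In the plan, prespecify a log-rank comparison and report the hazard ratio with its confidence interval. With twelve mice per group that interval will be wide, so describe the expected result as no detectable survival difference.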